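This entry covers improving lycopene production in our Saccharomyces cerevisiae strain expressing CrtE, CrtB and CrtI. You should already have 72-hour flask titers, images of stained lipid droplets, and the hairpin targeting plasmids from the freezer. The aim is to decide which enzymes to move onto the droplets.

1. Anchor one enzyme per strain. Fusions appear to compete for droplet surface, so anchoring everything can lower yield.
2. Begin with CrtI, because its substrate, phytoene, is the most hydrophobic. Try inward and cytosol-facing anchors, since orientation can change titer.
3. Next try CrtE alone, facing the cytosol so that its soluble substrates can reach it.
4. Combine only fusions that beat the parent, and keep a combination only if it beats the best single fusion. Labs report mixed outcomes from co-anchoring, so measure this yourself.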